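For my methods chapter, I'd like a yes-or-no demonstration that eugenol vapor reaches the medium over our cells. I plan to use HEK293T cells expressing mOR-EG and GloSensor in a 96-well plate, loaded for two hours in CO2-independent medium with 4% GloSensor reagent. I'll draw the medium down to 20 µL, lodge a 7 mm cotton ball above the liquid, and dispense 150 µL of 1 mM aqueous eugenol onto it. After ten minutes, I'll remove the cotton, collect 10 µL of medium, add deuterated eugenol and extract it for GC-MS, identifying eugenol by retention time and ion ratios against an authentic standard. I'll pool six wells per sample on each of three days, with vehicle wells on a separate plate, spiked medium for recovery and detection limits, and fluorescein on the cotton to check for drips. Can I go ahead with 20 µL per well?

Twenty microliters in a standard well makes a layer about 0.6 mm deep, somewhat thinner in the center because of the meniscus. That would worry me over a long incubation, but yours lasts ten minutes under a wet plug, so the air above the cells should stay close to saturation. The CO2-independent medium takes care of pH on the bench. The small volume also works in your favor, since whatever eugenol arrives is diluted less and you collect half of it.

Is there enough to detect? Each cotton ball holds 150 nmol, or about 25 µg. Eugenol strongly prefers water to air, and the cotton and polystyrene will retain some, so I'd expect only a small fraction to cross. Still, vapor diffuses over a few millimeters in seconds, and even if only a thousandth of the dose arrived, your six pooled aliquots would contain about 75 ng. That should be comfortable for GC-MS, and your spiked medium will establish the actual limit. Uptake by the cells could lower the amount, but that matters little for a yes-or-no claim.

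Then we have to consider a false yes. Something in the medium or GloSensor reagent is unlikely to match both retention time and ion ratios, and it would appear in the vehicle samples too, as would unlabeled eugenol in your deuterated standard. Keeping those wells on a separate plate prevents vapor from neighboring wells contaminating them.

The most credible alternative is liquid transfer. A 7 mm ball holding 150 µL is very wet, and a single microliter squeezed out during removal would deliver about 160 ng, which could pass for vapor delivery. But fluorescein travels with the liquid and doesn't evaporate, so you already have the right test for that. Eugenol in medium that shows no tracer is good evidence of passage through the air.

I'm confident the design answers the question you're asking. Yes, go ahead with 20 µL per well.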